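To count damaged compartments inside immune cells, microscopists look for galectin-8, a protein that gathers at torn membranes. The calcium-binding drug BAPTA-AM erases these spots although damage persists, probably because gathering requires local calcium leaks. In general, a treatment that disables a reporting step appears to suppress the event reported.

**Exercise**

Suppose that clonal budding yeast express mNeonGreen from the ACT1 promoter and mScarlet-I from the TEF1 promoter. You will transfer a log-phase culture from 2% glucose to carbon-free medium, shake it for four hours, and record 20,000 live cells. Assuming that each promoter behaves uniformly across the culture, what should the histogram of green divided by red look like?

**Solution**

The treatment changes the interior of the cell, where the signal is generated, so equal amounts of reporter need not give equal readings. Expression corresponds to membrane damage, and light emission to the gathering of galectin-8.

The details must be known from yeast itself. Removing glucose strongly acidifies only some cells. mNeonGreen fades, probably quenched by acid, whereas mScarlet-I remains bright, although their commonly quoted pKa values are alike. Expect a main peak and a second, lower one, easily mistaken for cells that have shut down ACT1.

To measure expression, place mScarlet-I behind the promoter of interest and revalidate the construct. Gate out doublets and budding cells, and divide red height by forward-scatter height, which uses size as a stand-in for general expression. Include constitutive controls for both proteins in the shift, checking that red rises with scatter and that red over scatter keeps a single peak.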